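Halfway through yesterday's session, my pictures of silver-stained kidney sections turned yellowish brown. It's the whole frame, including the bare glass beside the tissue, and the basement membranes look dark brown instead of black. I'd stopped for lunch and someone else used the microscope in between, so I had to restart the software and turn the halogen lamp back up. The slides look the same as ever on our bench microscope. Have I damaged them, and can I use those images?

Your slides are fine. Because the bare glass changed colour too and the bench microscope shows no difference, this is almost certainly a colour cast from the imaging setup. Check these in order on a blank area of the slide:

1. The white balance probably reset when you restarted the software. Redo it on bare glass, then lock it. If the eyepiece view looks normal but the screen is yellow, this is the likely cause.
2. The lamp may be at a lower voltage than before, which makes halogen light yellower. Use the photo setting, usually about 9 V on a 12 V lamp, let it warm up, and white balance again. Dim it with neutral density filters.
3. The other user may have removed the blue daylight filter. Replace it and rebalance. Both this and low voltage make the eyepiece view yellower too.

The images are usable for morphology. For presentation, keep the originals, white balance copies against the bare glass, apply the correction to the whole image and mention it in your methods. Retake them if any colour channel is saturated, or if you are measuring stain intensity or using colour thresholds, ideally capturing the whole comparison set in one session.

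Next time, save your camera settings as a preset and photograph a blank field after every break.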